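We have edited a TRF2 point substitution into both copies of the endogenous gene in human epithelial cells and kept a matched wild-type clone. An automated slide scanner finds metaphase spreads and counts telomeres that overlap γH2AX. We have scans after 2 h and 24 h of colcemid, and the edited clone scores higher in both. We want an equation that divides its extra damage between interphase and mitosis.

A spread contains foci carried into mitosis, I, plus foci acquired during arrest, M(t). Writing Δ for mutant minus wild type, the excess on spreads is

ΔS(t) = ΔI + ΔM(t).

Mitotic deprotection normally takes about four hours to begin, making ΔM(2) roughly zero and ΔS(2) equal to ΔI. However, one TRF2 substitution can apparently shorten that delay. The difference ΔS(24) − ΔS(2) then misses ΔM(2), which could be the whole early excess. Two measurements cannot determine three unknowns.

Constrain ΔI by scanning untreated interphase nuclei from both clones and calculating their difference, ΔN, within each biological replicate. Include TRF2-depleted cells to confirm that the scanner detects interphase damage.

If ΔN is near zero while ΔS(2) is positive, the early excess indicates accelerated mitotic deprotection. If ΔN is positive, some or all may be inherited. Never substitute ΔN numerically for ΔI, because nuclei and spreads differ in detection and sister-telomere resolution.

This timing is inferred from fixed cells. To check for a brief defect just before mitosis, score G2 nuclei and shorter arrests.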